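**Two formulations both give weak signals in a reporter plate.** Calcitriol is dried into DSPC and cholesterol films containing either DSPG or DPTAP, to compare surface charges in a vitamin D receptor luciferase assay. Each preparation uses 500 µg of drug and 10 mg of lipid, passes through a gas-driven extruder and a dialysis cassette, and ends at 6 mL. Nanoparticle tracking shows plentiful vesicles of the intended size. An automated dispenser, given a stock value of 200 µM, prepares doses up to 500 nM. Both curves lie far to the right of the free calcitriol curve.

Curves like these arise when the dose axis is calculated from drug input although most of the drug has left during processing. Vesicles of DSPC and cholesterol finish extrusion and dialysis with roughly 2% of their calcitriol, with either charged lipid. That alone shifts both curves about fiftyfold. Particle counts, diameters and zeta potentials cannot reveal the shortfall, because the vesicles themselves form normally.

1. **Replace DSPC with DOPC.** This unsaturated lipid raises retention to roughly 60% in both arms and barely alters size or zeta potential, so the charge comparison is preserved. Keep DSPC only if rigidity is essential.

2. **Recalculate the expected stock.** Use µM = 2.4 × drug input in µg × fraction retained / final volume in mL. Here, expect about 4 µM from DSPC or 120 µM from DOPC.

3. **Test whether the highest dose is practical.** Reaching 500 nM takes about an eighth of the well volume with DSPC, but only 0.4% with DOPC. Make sure the reporter cells tolerate the accompanying buffer and lipid.

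4. **Measure what remains.** Analyse samples from before extrusion and after dialysis for calcitriol and lipid on a reversed-phase column. Percent loading equals 100 × drug concentration afterwards / drug concentration beforehand. Correct for any swelling or shrinkage of the cassette contents. Lipid that is recovered without its drug signals poor loading, whereas parallel losses signal lost vesicles.

5. **Give the dispenser a measured value for every batch.** At low loading, batch variation can rival the mean and masquerade as a charge effect. Repeat the plate with free calcitriol and with empty vesicles matched to each batch's lipid dose.

Treat 2% and 60% as provisional figures from one laboratory. Use step 4 to check them whenever the drug, its ratio to lipid, the cholesterol content or the purification changes, and reassay refrigerated stocks before reuse.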